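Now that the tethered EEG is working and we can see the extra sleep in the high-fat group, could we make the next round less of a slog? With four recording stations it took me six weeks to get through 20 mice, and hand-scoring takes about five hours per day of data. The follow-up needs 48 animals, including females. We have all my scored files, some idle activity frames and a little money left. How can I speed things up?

Yes. I'd automate the scoring and move habituation off the recording stations, which could get 48 mice recorded in six to eight weeks instead of about fourteen.

1. Train a scorer on your existing files. AccuSleep and Somnotate are both free and can learn from your labels. Test on whole animals left out of training, from both diets, aiming for at least 90% agreement. Check REM separately, and confirm that you recover your hand-scored diet effect. Reviewing uncertain epochs should then take well under an hour per recorded day. Hand-check the first few females too.

2. Spend the money on dummy tethers, swivels and extra cages. With eight habituation places, mice can adapt for five to seven days while others record. Move each mouse in its own cage, allow overnight settling, and record for 48 hours. Two runs a week gives you eight mice.

3. Stagger surgeries and diet starts to match. Every mouse should have 10 to 14 days of recovery and the same time on diet. Put one animal of each sex and diet in every run, rotating stations, so that batch can't mimic a treatment effect.

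4. Keep EEG for everyone, and use the frames only for locomotor activity. Scoring 40 seconds without a beam break as sleep works in lean mice, but can erase the very excess you're following up in obese ones. Adjusting the cutoff is unlikely to rescue it, and diet can change sleep without a matching change in activity.

If you hope to skip surgeries in later rounds, run the frames alongside EEG in the first eight to twelve mice. Calculate beam sleep minus EEG sleep for each, by phase, and compare the errors between diets and sexes. Those differences must be small relative to your effect. Keep normal bedding and nesting material and watch weights, since tethers in sparse cages may prevent high-fat weight gain.

Before buying anything, check whether your acquisition system has spare channels, since extra stations might need only preamplifiers and commutators. You can start on the scorer this week, without any new mice.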